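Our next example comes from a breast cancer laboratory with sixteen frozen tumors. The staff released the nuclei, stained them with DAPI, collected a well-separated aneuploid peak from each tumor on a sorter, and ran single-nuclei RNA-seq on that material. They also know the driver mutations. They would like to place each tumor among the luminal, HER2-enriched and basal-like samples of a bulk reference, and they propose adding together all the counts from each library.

Data like these arise because DAPI fluorescence tracks DNA content, allowing a sorter to separate nuclei with abnormal amounts of DNA from diploid ones. Only the collected nuclei reach the sequencer.

Now recall when adding everything causes trouble. An unsorted preparation includes lymphocytes, fibroblasts and normal epithelium, in proportions that may poorly reflect the tissue's RNA. Their transcripts can shift a tumor away from its subtype, so there we would build the profile from neoplastic nuclei only.

But what went into these libraries? It was the aneuploid peak. The normal diploid nuclei were left behind at the sorter, and the laboratory's proposal is sound.

Go ahead and total the raw counts from all good-quality nuclei. Match their quantiles to the log-scale reference, remove the platform shift while allowing for genotype, and center the subtype genes consistently. Then project onto the fixed reference map and consult the neighbors. Success with such mapping varies between laboratories, so you should verify the calls with subtype markers and, where available, matched bulk RNA.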